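After weeks in chromate, with fresh doses at every passage, dividing lung cells can hold roughly a third of the chromium they held after one day. Their growth is still reduced, and the cause of the drop is unknown. What I take from this reading is that previously exposed material can't be assumed to behave like fresh material.

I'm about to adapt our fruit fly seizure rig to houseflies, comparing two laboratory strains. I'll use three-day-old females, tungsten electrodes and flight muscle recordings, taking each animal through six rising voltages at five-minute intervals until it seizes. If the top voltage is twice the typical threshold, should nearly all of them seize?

By the top step, my animal resembles the chronic culture, while my prediction is for a first exposure. Fewer may seize than I expect, and I might wrongly call one strain resistant. In Drosophila, subthreshold trains can apparently guard against later seizures despite such rests, and unevenly among genotypes. For houseflies I can only suspect it.

I'll randomly divide each strain between the six-step ladder and its top three steps, making sure that the latter starts comfortably above typical threshold, and compare fractions seizing. If more seize on the short ladder, I won't score the long ladder's non-responders as having high thresholds.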